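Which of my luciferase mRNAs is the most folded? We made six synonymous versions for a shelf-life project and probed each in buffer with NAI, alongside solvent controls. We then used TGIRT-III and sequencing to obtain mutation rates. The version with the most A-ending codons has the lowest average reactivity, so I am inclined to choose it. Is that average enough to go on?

NAI read by TGIRT-III can raise mutation rates less at adenine than at any other base, even though adenine is usually a strong SHAPE responder. Your winner may simply contain more adenines. For each construct, calculate treated minus control rates and compare adenine's mean with that of the other bases before normalizing. Then redo the ranking using only C, G and U. This pattern is not established across protocols, so also probe an RNA of known structure and inspect its exposed, unpaired adenines. Low adenine signal alone does not demonstrate folding.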